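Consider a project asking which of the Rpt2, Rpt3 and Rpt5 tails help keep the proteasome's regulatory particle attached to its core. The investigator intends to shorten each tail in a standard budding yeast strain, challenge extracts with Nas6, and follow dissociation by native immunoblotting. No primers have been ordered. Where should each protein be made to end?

End each protein three residues early, removing its entire HbYX motif. This takes no more work than removing one residue, and each yeast mutant retains enough 26S for analysis. A single-residue truncation exposes the roles of Rpt3 and Rpt5 but can leave Rpt2 looking as resistant as wild type. The full deletion reveals Rpt2's weaker contribution.

Compare each mutant with wild type at 0, 0.1 and 1 μM Nas6, scoring changes from its own untreated sample. Never classify a tail as dispensable until the complete motif has been removed.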